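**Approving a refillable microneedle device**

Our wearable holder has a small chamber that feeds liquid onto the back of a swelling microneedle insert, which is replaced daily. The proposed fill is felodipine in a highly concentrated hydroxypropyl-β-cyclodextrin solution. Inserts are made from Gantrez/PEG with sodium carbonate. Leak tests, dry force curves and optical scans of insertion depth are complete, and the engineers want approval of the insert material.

1. Approve the insert and fill only as a pair. Concentrated cyclodextrin can make this gel leave its tips in skin within a day, and measurements made at insertion give no warning. The evidence is slim and comes from solid reservoirs, so check your own liquid.
2. Make PVA/PVP the lead candidate, as it is likelier to survive. Dissolve PVA (85–124 kDa) to 15%, PVP (58 kDa) to 10% and citric acid to 1.5% by weight in water. Dry the castings, then bake at 130 °C for three hours.
3. Mount filled devices on excised skin for 24 hours, refilling as intended, to reproduce the real exposure.
4. Fill matching devices using glucose instead of cyclodextrin. Failures here too direct attention to cure, swelling or handling of the holder.
5. Inspect both surfaces with a microscope before blotting. Material lodged opposite a blunt needle may be its tip.
6. Express missing tips as a percentage of the original needle count for each device, so that inserts can be compared.
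7. Change any gel that fails only with cyclodextrin. Weigh delivery rates afterwards, because complete removal comes first.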